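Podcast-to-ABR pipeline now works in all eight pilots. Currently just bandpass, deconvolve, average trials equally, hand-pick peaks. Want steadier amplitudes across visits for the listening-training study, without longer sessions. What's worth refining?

Replace equal averaging with inverse-variance weighting first, so noisy trials count less. Use roughly 10-second chunks, mask large artifacts and normalize the weights to sum to one.

Then automate the measurement. Fit each listener's across-visit wave V template, allowing about ±0.5 ms of shift, or take peak-to-trough amplitude in fixed windows. Hand-picking inflates noisy peaks.

If you use rectified audio, try an auditory nerve model regressor, which usually improves signal-to-noise ratio. Keep its scaling and your filters fixed.

Across visits, reuse the same passages, since even one narrator's recordings can give different amplitudes. Match the calibrated level, insert depth, electrode positions and posture, with impedances below 5 kΩ.

Test each change on your pilots using odd versus even chunks, then retest a few. If visits differ much more than halves do, work on the setup. If baselines differ before zero lag, try zeroing the EEG during pauses of about half a second or more, whose cortical responses vary with attention.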